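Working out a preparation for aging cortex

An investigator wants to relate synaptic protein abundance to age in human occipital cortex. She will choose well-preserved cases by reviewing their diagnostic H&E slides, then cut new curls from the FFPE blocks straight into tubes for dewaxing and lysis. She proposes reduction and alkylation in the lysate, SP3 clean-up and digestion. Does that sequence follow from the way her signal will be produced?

The signal comes from peptides, whose yield equals the protein extracted multiplied by the fraction recovered through clean-up and digestion. That yield drops sharply when H&E-stained brain is reduced and alkylated before SP3, which is why stained sections are washed on the beads first. The drop requires that the extracted tissue has been stained. Here the protein travels from block to curl to tube, while the dyes remain on slides used only for choosing cases. The staining penalty therefore does not apply, and she should reduce and alkylate in the lysate as proposed.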